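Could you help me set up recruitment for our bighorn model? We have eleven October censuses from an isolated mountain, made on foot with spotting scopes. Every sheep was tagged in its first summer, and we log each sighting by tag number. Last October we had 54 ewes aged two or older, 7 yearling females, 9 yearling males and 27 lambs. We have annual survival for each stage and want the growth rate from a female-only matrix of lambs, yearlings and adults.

Ordinary lambs per adult ewe will serve you well. That ratio goes wrong when observers judge age by appearance and let yearlings of either sex slip into the ewe total. You identify animals by tags fitted when they were lambs, so their ages are known and your ewe total contains only adults.

Here is the plan.

1. For each October, divide lambs by ewes aged two or older. Your latest value is R = 27/54 = 0.50.

2. Call annual lamb, yearling and adult survival SL, SY and SA. Set the first row to [0, 0.5 × R × SY, 0.5 × R × SA], taking R from the October being predicted. The 0.5 keeps female lambs only. The middle entry is there because surviving yearlings will have joined the adult ewes.

3. Fill the remaining rows with [SL, 0, 0] and [0, SY, SA].

4. Confirm that 0.5 × 0.50 × 54 gives 13.5, half your lamb count.

5. Take the dominant eigenvalue of the average matrix as the growth rate under average conditions.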